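Remove nine tenths of a human tumour growing under a mouse's skin, inject unexpanded human T cells locally, and the remnant often disappears, possibly because they recognise it as foreign. Now use those cells as the control for ones carrying an engineered tumour-seeking receptor. Counting remissions at a month leaves the receptor almost nothing to improve.

Whenever a control does some of the treatment's work, the gap between them understates what the treatment can do. Take that thought into a plant lab.

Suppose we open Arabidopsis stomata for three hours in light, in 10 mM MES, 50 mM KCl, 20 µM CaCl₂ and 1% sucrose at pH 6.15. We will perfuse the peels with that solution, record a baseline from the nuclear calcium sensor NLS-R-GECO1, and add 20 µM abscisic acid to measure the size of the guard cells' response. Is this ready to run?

Our only picture of rest comes from cells in a prepared solution, and anything that solution provokes gets discounted from the response. The buffer corresponds to the control T cells, and the hormone to the receptor. If the nuclei are already active, baseline fluorescence rises, normalised amplitudes shrink, and we judge the hormone weaker than it is.

You couldn't deduce this from the recipe, but 20 µM CaCl₂ does drive repeated nuclear fluctuations, even alongside 50 mM KCl. Unlike the immunologist, who needs the T cells, we can leave our active ingredient out. Open the stomata in full buffer, then record a five-minute baseline in the same buffer without added CaCl₂, and deliver the hormone in that too. Before collecting data, confirm that a vehicle-only run without calcium stays flat for 45 minutes and that wild-type cells still respond to hormone.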